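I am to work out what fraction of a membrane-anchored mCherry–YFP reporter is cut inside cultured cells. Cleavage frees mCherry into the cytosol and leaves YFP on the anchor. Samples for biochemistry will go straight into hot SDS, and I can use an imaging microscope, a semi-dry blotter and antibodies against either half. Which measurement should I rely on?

I needn't worry much about cutting after harvest, given the hot SDS. What bothers me is that the easy calculation sets a small piece against a whole protein. Unless both survive the procedure and are detected equally, their ratio partly measures the procedure. If I undercount liberated mCherry, I could describe an extensively processed reporter as mostly intact.

Anti-mCherry blots can do just that, reading five to nine times below the YFP side. The evidence is slim, and nobody has established that poor transfer is responsible, so I cannot borrow a correction factor.

I will blot the same samples with anti-mCherry and anti-GFP, keeping the two fractions separate. In parallel, I will image cells before and after permeabilising the plasma membrane. Cleaved mCherry should escape while the anchored precursor stays, giving an estimate that needs no transfer. Unless both other measurements back it up, I will treat the mCherry band ratio as potentially far too low.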